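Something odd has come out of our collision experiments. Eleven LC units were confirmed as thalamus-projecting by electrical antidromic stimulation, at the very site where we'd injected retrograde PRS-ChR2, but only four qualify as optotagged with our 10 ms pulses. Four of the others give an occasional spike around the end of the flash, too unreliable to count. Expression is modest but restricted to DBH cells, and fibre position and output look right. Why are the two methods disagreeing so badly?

Most likely your light pulses are too short. Electrical stimulation fires an axon regardless of opsin level, whereas modest ChR2 expression can take tens to hundreds of milliseconds to bring an LC soma to threshold. Occasional spikes at the end of the flash are just what that looks like.

1. The four marginal units are probably underdriven. Give ten to twenty 1 s pulses, 15 to 20 s apart. Count a unit as tagged if firing consistently exceeds the preceding second and waveforms match, even with poor locking. Then try 20, 50 and 100 ms pulses, 3 to 5 s apart, and more power if available. Reliability should climb with duration, and latency should shorten with power.
2. The three silent units may be weaker still, or untransduced. Retrograde vectors label only a fraction of a projection. Passing the same one-second test counts as a tag, while no change suggests little or no expression.
3. Some may have axons that pass through the site or lie within reach of the current but not the virus. High antidromic thresholds hint at current spread, and several injections across the target would improve coverage.

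With expression restricted to DBH cells, indirect activation is unlikely, since LC cells appear to inhibit rather than excite their neighbours. That may not hold everywhere, so check that firing begins during the light and, ideally in slices, that untransduced neighbours aren't excited. You can also trigger the thalamic shock from light-evoked spikes, since collision confirms they belong to the same unit.

Keep all eleven as projection neurons on the collision evidence, and treat a failed optotag as inconclusive.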